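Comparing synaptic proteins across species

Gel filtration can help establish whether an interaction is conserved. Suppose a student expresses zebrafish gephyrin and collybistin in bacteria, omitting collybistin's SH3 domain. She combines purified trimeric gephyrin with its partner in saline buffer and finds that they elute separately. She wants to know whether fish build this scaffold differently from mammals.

Mammalian gephyrin trimers also fail this test, even with SH3-lacking collybistin. A complex that survives the column requires gephyrin's higher oligomers or brain lipids, and both together work best. The student should therefore retain any material near 1.2 MDa during purification, then test it and the trimers, each with and without detergent-solubilized brain lipids. She should combine components at about 17 µM each, chill for 30 minutes, centrifuge, and look for both proteins in the void, using matched single-protein runs as controls. Fish proteins may have other requirements, so a mammalian pair belongs alongside.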